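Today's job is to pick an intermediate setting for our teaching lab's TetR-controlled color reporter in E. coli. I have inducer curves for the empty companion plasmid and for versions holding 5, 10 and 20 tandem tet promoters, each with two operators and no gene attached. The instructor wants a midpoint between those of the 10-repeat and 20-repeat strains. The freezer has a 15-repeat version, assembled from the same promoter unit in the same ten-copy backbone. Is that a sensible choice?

Those promoters make me pause, because TetR is held less effectively by operators within promoters than by bare, spaced ones. A calibration made with promoter arrays would underestimate a bare array, which should give more leak and a lower midpoint than its count suggests. The freezer construct, though, repeats exactly the unit used in my calibration. Only the number changes, so I can interpolate as usual.

It supplies 15 × 2 × 10 = 300 sites per cell, between the 200 and 400 already characterized. I will plot midpoint, leak and fold induction against site count and read off provisional values at 300.

To confirm them, I will titrate it beside its two neighbors and the empty backbone, using our existing doses. I will fit output at dose I to αk + kIⁿ/(Kⁿ + Iⁿ), obtaining leak αk, amplitude k, midpoint K and steepness n. A digest after passaging will show whether the repeats are intact. The 15-repeat plasmid is the sensible choice, and I will streak it out this afternoon.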